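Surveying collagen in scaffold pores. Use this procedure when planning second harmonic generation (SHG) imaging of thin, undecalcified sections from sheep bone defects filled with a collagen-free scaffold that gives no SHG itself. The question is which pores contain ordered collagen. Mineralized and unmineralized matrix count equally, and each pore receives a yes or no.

1. Confirm what is being scored. A mineral map matters when separating bone from deep osteoid, which also emits SHG and can be brighter. Here both count, so confusing them cannot alter a score.
2. Image all pores at constant settings and measure background in an empty area, so that one detection threshold applies.
3. Recheck faint pores at another polarization, because collagen orientation affects the signal.
4. Mark every pore with signal clearly above background as containing ordered collagen, using SHG alone.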